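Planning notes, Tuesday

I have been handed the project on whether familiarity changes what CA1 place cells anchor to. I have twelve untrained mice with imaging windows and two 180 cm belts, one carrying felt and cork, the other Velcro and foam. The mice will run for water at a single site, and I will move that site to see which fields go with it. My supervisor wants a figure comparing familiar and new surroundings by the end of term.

Most people would train on one belt, swap in the other, and credit any change to novelty. But my new belt will also be each mouse's second, and CA1 can turn mostly goal-referenced there and remain so after equal practice. The session I most need is therefore a second-belt retest after matched laps.

I will train with fixed water for about 700 laps, starting half the mice on each belt. Everyone gets a baseline test before seeing another belt, since I cannot count on recovering that state. Eight mice will then switch and be tested at first exposure and after 700 laps there. Four will stay behind and take tests on the same days, showing what time and repeated moves do. With more animals, I would use separate cohorts so that every test was a first move.

Each test will be 100 laps, a 90 cm reward move, and 100 more laps. For cells with reliable fields in both blocks, I will take the peak change Δ and calculate d = min(|Δ|, 180 − |Δ|). My tolerance w comes from where a fixed-reward session's shift histogram drops to chance. If that is 15 cm, d ≤ 15 means space-referenced, d ≥ 75 means goal-referenced, and the rest are intermediate. Random remapping would put 2w/180, or one sixth, in each referenced class.

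I will plot all three fractions per mouse, never merging the two belts as familiar. As a check without cutoffs, I will correlate population vectors across blocks in belt coordinates and reward coordinates. I will also see whether goal fields bunch after the water or cover the lap.

Movement back toward baseline would support novelty. A sustained bias beyond the controls would support history, without proving permanence. I should not presume either, because the evidence is slight and labs differ for unexplained reasons, with spatial coding able to persist in virtual reality.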